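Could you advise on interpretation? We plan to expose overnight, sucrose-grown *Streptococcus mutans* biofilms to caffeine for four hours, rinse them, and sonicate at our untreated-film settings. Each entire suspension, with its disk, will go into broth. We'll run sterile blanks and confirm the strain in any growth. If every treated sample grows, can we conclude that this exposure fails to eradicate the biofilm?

Contamination would be most reviewers' objection, but your blanks and strain confirmation cover it. I also noticed that one separation routine serves both treated and untreated material. Incomplete separation makes many individuals register as one, as when clustered nanoparticles appear as a single fluorescent speck.

You may well get clusters. Caffeine can make these biofilms resist sonication within four hours, probably by inducing a lectin that binds the matrix. For colony counts, you would need to calibrate on the toughest treated sample to avoid overstating killing.

That error needs a count, though, and you are asking only whether anything survives. Everything enters the broth, where growth demonstrates a survivor whether it arrived alone or in a clump. Your conclusion would hold, so keep your present settings.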